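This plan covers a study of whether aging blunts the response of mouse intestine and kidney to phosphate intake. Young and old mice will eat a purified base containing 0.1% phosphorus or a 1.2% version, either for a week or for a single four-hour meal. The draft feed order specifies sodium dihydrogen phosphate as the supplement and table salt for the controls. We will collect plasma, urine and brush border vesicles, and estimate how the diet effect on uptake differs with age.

The feed order must change first. The dihydrogen supplement acidifies the food and contributes roughly 280 mmol of acid per kilogram, which table salt does not mimic. An apparent age difference in phosphate adaptation could therefore reflect a different response to acid.

1. We will supply phosphate as a blend. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), or about 0.6 for an effective pKa of 7 and pH 7.2. Our starting recipe is 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram.

2. We will suspend each finished feed, including the base, in the same proportion of water and adjust base and blend until their pH readings agree. The main analysis will compare these two feeds within each age.

3. We will calculate and balance sodium and potassium, since the blend supplies nearly 2% potassium. We will also measure urine pH and blood bicarbonate, because equally acidic foods can impose unequal metabolic loads.

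4. Compared groups will share a feeding schedule and an interval from meal to sampling. Schedule can alter the apparent response, and a long fast can erase plasma differences while transport differences remain.

5. Food will be weighed on the switch day to calculate phosphorus consumed, as animals may eat considerably more of the low-phosphate feed.

6. We will verify that high phosphate reduces renal uptake and increases urinary phosphate. Transport will be assayed directly, since transporter abundance may not follow it.

If intestinal uptake rises, we will test base, blend and dihydrogen diets together with cations controlled. An increase on both supplements will support phosphate, while one on the dihydrogen diet alone will implicate the formulation. Pending that check, we will report effects by named diet.

The evidence that matching removes the rise is thin, varies among laboratories and establishes no mechanism, so we will rely on our own comparison. Our conclusions will not extend to paracellular absorption, which vesicles cannot measure.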